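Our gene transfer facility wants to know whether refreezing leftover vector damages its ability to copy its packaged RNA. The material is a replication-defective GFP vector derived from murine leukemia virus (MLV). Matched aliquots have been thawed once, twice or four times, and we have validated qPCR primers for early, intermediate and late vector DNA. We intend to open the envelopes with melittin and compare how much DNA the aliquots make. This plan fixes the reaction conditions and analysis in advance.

The DNA yield of permeabilized MLV depends on millimolar ribonucleotides as well as on dNTPs and the core stabilizer inositol hexakisphosphate (IP6). Without ribonucleotides, even undamaged particles make very little long DNA, so every aliquot could look spoiled. We will therefore proceed as follows.

1. We will digest carryover plasmid with DNase and then inactivate the enzyme.
2. Using neutralized stocks, we will prepare a 2x mix with 13.4 mM ATP, 3.5 mM GTP, 1.4 mM UTP and 0.36 mM CTP. It will also contain 50 mM Tris at pH 7.4, 150 mM NaCl, 6.6 mM MgCl₂, 104 µM dATP, 120 µM dCTP, 92 µM dGTP, 160 µM dTTP, 80 µM IP6 and 12.5 µg/mL melittin. The mix works with nucleotides exceeding magnesium, so we will not correct for chelation.
3. We will incubate 10 µL of mix, 8 µL of vector and 2 µL of water at 37 °C for 10 hours. Any extension will require a time course, since early and intermediate products can decline.
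4. We will column-purify the DNA, quantify all three targets and confirm long products by endpoint PCR.
5. Controls on once-thawed vector will separately lack ribonucleotides, IP6, melittin or dNTPs, and another will receive AZT triphosphate. Each must show a marked drop before we interpret the storage comparison.
6. For each target, we will divide the copies from refrozen vector by those from an equal input of once-thawed vector.

If yields are poor, we will check the ATP first. Either ATP or CTP at a final 6.7 mM can stand in for the four ribonucleotides. GTP, UTP and extra IP6 preserve cores without restoring full synthesis, so we will judge adjustments by DNA yield alone.

The requirement is established in only one MLV buffer system. Our control without ribonucleotides will show how strongly it applies to this vector.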